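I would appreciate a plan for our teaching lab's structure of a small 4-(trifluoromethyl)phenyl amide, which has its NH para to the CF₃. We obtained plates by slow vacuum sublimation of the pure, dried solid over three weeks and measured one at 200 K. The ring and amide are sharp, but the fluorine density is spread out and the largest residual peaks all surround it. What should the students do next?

Have them model a rotating CF₃. This substitution pattern deserves an identity check when a compound, especially a basic salt, has spent weeks in wet solvent, where conversion to COOH is possible. Your plates grew from the vapour of a dry solid, so they had no such exposure.

The students should choose two staggered sets of three fluorine sites from the map and give each set its own part number. In SHELXL, occupancy codes of 21 and −21 tie both to the second free variable, which can start at 0.5. They should apply SADI to the C–F bonds and, separately, to the F···F separations within each set. Once the positions settle, they can introduce anisotropic refinement with RIGU and SIMU.

Ask them to confirm angles of about 106° between fluorines and to inspect the remaining density. A third orientation is justified only if clear peaks persist and its occupancy refines stably. If instrument time permits, recollecting at 100 K may reduce the motion. They can report the compound as the amide they made.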